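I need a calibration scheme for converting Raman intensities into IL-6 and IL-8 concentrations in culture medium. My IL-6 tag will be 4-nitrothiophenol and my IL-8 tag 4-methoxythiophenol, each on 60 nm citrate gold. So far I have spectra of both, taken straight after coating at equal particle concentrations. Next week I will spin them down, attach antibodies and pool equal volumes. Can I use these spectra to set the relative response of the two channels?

A quick calibration from those spectra would probably understate IL-8, because most of its tag may never reach the assay. Methoxy-coated gold can look healthy until it is centrifuged, then largely aggregate. A correction factor would be unreliable, since clumping also changes the Raman signal per particle.

The cause is loss of surface charge when thiol displaces citrate. How much charge survives follows the substituent's Hammett σp. Nitro, at 0.78, withdraws electrons and keeps the colloid stable. Methoxy is polar but, at −0.27, is a donor.

First, replace the IL-8 reporter with one whose σp is strongly positive. Cyano (0.66) suits you, as its 2225 cm⁻¹ band lies far from nitro's at 1336 cm⁻¹.

Second, verify both tags, because this relationship comes from a small set of compounds. Spin and resuspend them beside uncoated gold, looking for a red colour, matching absorbance near 539 nm and zeta potentials near the control's, roughly −50 mV.

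Finally, attach antibodies and run standards for each cytokine with the pooled tags. Read concentrations from those curves, which also account for differences in antibody binding.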